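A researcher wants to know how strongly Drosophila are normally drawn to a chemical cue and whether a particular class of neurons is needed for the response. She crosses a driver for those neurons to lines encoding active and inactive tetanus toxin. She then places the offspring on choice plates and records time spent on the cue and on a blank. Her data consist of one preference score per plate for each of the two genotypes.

**1. Every animal here expresses some form of the toxin. What does that leave unknown?**

It leaves normal attraction unknown. The inactive form cannot cut synaptobrevin, yet it can still impair behavior, placing animals between non-expressing and silenced ones. Her inactive-toxin score may therefore be an underestimate, and a low value would not show that the cue is weak.

**2. Which animals would supply the missing value?**

She needs animals expressing neither form, such as those carrying UAS-TNT and the driver's empty landing site. She should run them together with both original genotypes in matched backgrounds, adding driver-only animals to check GAL4. Their mean, B, represents normal attraction. Impairment does not always occur, so she must check each driver, cue and dose.

**3. How does she then judge the neurons' role?**

She compares B with the inactive mean, I, and active mean, T, using Tukey confidence intervals. B − T gives the whole loss, and B − I gives the part occurring without cleavage. Given comparable expression, I − T measures what synaptic block adds. If I and T are similarly reduced, she cannot credit the loss to silencing.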